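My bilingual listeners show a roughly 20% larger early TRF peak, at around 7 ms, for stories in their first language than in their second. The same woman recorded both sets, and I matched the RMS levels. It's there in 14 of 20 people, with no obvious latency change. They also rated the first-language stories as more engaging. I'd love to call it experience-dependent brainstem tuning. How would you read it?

I'd read it first as an acoustic difference between the recordings. One speaker can change pitch, voice quality and pace between languages, or even between stories, and matching RMS leaves all of those free to alter wave V. Also, 14 of 20 is weak alone (two-sided sign test, p ≈ 0.12), so look at the confidence interval on the paired difference.

I'd check in this order:

1. Compare pitch, high-frequency energy and level excluding pauses. Lower pitch, sharper glottal pulses and more treble all tend to enlarge the response.
2. Pass both sets through an auditory nerve model, simulate EEG with one fixed response, and run your pipeline. If the 20% appears, acoustics can explain it. Refit the real data with that model as the regressor too.
3. Consider engagement, since cortical responses to pauses depend on attention and can smear into a slow shift under the peak. Look for separation before zero, high-pass causally at 30 Hz or above, and measure peak to trough. If the baselines still differ, zero the filtered EEG during pauses of about half a second or more in both sets and refit.

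The decisive test is to play the same recordings to listeners with the opposite first language. Tuning predicts that the advantage reverses, whereas acoustics predicts that it stays with the recordings. Engagement could reverse too, so the baselines must agree. Listeners who know neither language are a good fallback. Until then, I'd report a larger early response to the first-language recordings and leave tuning as a hypothesis.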